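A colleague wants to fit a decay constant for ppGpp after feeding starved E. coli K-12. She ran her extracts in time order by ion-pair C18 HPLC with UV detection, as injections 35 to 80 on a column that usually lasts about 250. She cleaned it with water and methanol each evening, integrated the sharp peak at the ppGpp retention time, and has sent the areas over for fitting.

Solvent cleaning is customary, but it poorly removes divalent metals, the probable reason ppGpp can split after just 30–50 injections. Her sharp peaks may omit a flat component, distorting the decay constant. Before fitting, she should confirm the column's pH tolerance, flush with 50 mM EDTA at pH 8.0 between rinses of 5% acetonitrile, re-equilibrate and rerun. Repeating this every 20–25 injections is a reasonable starting schedule. If extracts spiked at late-time-point concentrations still cannot be quantified, she needs a separate anion-exchange run for ppGpp.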